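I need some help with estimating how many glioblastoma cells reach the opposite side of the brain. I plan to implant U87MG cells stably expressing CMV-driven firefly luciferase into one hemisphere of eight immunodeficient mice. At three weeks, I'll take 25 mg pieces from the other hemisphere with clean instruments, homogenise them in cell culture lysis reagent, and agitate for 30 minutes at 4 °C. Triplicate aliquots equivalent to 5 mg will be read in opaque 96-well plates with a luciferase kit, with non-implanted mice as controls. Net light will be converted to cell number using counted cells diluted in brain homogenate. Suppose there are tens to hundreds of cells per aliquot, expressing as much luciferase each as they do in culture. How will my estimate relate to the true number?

If my estimate were wrong despite good controls, I would first suspect a difference between tumour cells embedded in tissue and cells added to homogenate. The standards account for absorption by blood and inhibition by brain material, provided they contain the same 5 mg equivalent, but they cannot reveal incomplete extraction. Still, brain is soft and luciferase is a soluble cytosolic enzyme. Homogenisation followed by 30 minutes in cold detergent should release most of it, so I would expect only a modest loss, especially with standards lysed alongside.

Could background mimic or bury the signal? That might matter for a single cell. However, brain and blood produce very little light with firefly luciferin, and tens to hundreds of cells with CMV-driven expression should sit well above it. The non-implanted mice measure that background directly, and the low standards will show the detection limit.

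With expression per cell unchanged, I expect the estimate to be close to the true number in the sampled tissue, with the greatest scatter at the low end. Multiplying the aliquot value by five gives the number per 25 mg piece. A total for the hemisphere would need representative sampling, since the cells may be clustered.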